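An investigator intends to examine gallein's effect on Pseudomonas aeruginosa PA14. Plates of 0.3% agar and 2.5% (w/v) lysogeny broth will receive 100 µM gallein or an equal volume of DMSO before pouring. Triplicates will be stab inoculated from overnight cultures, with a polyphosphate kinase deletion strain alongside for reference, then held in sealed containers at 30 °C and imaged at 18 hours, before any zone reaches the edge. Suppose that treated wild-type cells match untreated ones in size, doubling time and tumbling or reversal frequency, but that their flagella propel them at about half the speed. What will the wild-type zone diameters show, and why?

In 0.3% agar, cells swim through water-filled pores, multiply and follow the nutrient gradients that they create. Zone diameter therefore reflects growth as well as swimming, and a compound that slowed growth could mimic a motility defect. Here, however, treated and untreated cells have the same doubling time, so growth cannot account for a difference. Cell size and reversal frequency also match, and both sets of plates contain the same amount of DMSO. Swimming speed is the variable that remains.

A cell moving at half speed covers half the distance between reversals. Its effective diffusion coefficient, which scales roughly with speed squared multiplied by run duration, falls to about a quarter. The front of a growing, spreading population advances at a rate roughly proportional to the square root of that coefficient multiplied by the growth rate, so it should move about half as fast. Chemotaxis, collisions with the agar and the initial lag make this ratio approximate, but they should not change the direction of the effect. Because no zone has reached the edge at 18 hours, the difference will still be visible.

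The gallein-treated wild type will therefore form clearly smaller zones than the DMSO controls, at roughly half the diameter, while still spreading beyond the stab. The reduction will reflect slower flagellar swimming.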